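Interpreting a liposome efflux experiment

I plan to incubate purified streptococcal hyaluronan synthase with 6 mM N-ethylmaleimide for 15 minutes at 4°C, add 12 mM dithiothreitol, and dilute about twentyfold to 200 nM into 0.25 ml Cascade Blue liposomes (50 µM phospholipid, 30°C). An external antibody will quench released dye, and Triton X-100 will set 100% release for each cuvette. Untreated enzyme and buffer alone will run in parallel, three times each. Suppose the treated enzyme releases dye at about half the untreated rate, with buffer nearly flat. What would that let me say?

Your treated sample brings reagents that the untreated one lacks, so I would start there. Dithiothreitol in twofold excess rapidly consumes the N-ethylmaleimide, leaving roughly 0.3 mM adduct and 0.3–0.5 mM free dithiothreitol in the cuvette. These small, polar compounds are unlikely to disturb a bilayer or appreciably quench Cascade Blue at those levels. Any extra leakage would also make the treated enzyme look faster, and a constant change in brightness cancels in your per-cuvette Triton normalisation.

Dithiothreitol could reduce some antibody disulfides, but to fake your result it would have to make dye capture rate-limiting. Such mild reduction generally leaves binding intact, and a prompt, normal drop after Triton would show that the antibody still works. Adding premixed reagents to untreated enzyme would check all of this, and I would expect little change.

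The more relevant limit is that your rate includes the enzyme getting into the membrane as well as dye getting out. Alkylation could halve it by changing folding, aggregation or insertion just as readily as by narrowing a channel.

You could say that N-ethylmaleimide treatment inhibits the preparation's dye-releasing activity by about half, most likely through cysteine modification. Because both enzyme samples should carry the same detergent, this supports a protein-dependent process over simple detergent leakage. It doesn't show that cysteines line a pore, or that dye follows the hyaluronan pathway. The remaining half could reflect incomplete modification, partly active modified enzyme or nonspecific leakage.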